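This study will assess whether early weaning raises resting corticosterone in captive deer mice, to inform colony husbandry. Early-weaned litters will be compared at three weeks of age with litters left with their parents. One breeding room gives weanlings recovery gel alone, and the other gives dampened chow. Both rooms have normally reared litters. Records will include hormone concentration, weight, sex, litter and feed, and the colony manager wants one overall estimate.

We will estimate the effect separately for each diet, because a pooled figure might describe neither room. In laboratory mice that are separated and weaned early, low-protein, vitamin-free gel alone tends to lower weight and raise corticosterone, while moistened complete chow leaves both near normal. That evidence is narrow, and deer mice may differ.

We will first check the gel's composition and record any rescue chow, given under agreed growth endpoints, as a treatment change. Using litter means, we will compare early-weaned litters with controls from the same room and report each difference with its confidence interval. We will then compare those differences, noting that diet and room are confounded.

Corticosterone will be plotted against weight within diet and sex. A rise restricted to underweight pups will suggest a nutritional contribution without proving it. Any rise on incomplete gel will be reported as the combined effect of early weaning and diet. It will not be scaled down to predict the response on chow, where there may be none.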